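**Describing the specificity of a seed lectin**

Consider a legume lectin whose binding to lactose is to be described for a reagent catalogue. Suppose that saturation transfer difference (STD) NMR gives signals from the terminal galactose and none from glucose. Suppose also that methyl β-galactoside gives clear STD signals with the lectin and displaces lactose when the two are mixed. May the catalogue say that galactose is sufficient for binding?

Yes, it may. The occasion for caution is a claim of sufficiency that rests only on the silence of the other residues. The VP1 protein of New Jersey polyomavirus illustrates the danger. Its STD spectrum with 3′-sialyllactose contains only sialic acid signals, but the methyl glycoside of that sugar does not bind detectably at 2 mM, and the unseen galactose forms almost a third of the buried interface. A spectrum confined to one residue is therefore normally followed by tests of that residue's methyl glycoside and a linkage isomer beside the parent glycan.

For this lectin, the deciding evidence is already in hand. Methyl β-galactoside contains no glucose and still binds. Its displacement of lactose also ties that binding to the site the parent uses. Whether or not glucose touches the protein or adds some affinity, detectable binding does not depend on it, and no result with a linkage isomer could reverse that conclusion.

Read the spectrum in the ordinary way, and list terminal β-galactose as sufficient, quoting the glycoside concentration used.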